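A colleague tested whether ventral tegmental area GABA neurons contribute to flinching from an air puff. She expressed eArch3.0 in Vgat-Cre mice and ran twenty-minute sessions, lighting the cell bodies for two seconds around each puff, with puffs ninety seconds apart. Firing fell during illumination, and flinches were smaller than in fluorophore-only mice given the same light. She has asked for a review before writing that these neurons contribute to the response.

Rejecting this result because she used Arch would confuse session length with exposure length. Escape is a concern when these cells are lit continuously for around a minute or longer, where eNpHR3.0 is the better starting choice. Her exposures lasted two seconds and were widely spaced, so her construct and interpretation are appropriate. Since opsins have not behaved alike in every lab, she should make the routine check of trial-aligned firing and include that plot. She can then report the comparison with controls as planned.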